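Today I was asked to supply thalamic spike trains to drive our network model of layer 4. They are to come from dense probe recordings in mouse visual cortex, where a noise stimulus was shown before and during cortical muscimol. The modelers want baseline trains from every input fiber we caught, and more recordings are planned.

I should select fibers that go on firing amid nearly silent cortical cells and whose averaged waveform has a second peak, over 1 ms long, spread across many channels. Demanding a steady rate would starve the model of inputs, since the drug can cost real thalamic axons some 80% of their spikes. I will compare each stable unit's after/before ratio with its neighbors' and export baseline trains from those meeting both criteria, marked putative. Labs disagree on how well this works, so next session I will check that silencing the thalamus removes the leftover spikes.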